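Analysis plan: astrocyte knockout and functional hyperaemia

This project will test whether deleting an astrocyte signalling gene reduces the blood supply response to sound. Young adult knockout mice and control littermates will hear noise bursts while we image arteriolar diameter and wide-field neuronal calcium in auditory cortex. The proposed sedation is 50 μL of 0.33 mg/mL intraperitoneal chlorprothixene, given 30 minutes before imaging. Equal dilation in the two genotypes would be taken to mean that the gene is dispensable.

Each diameter trace arises from a chain in which sound excites neurons, neurons and astrocytes signal to vessels, and smooth muscle relaxes. Wide-field calcium reports only pooled activity near the start of that chain. Chlorprothixene can leave this signal looking normal while severely diminishing dilation. If control vessels hardly respond, the genotypes could appear equal even when the gene matters. The drug also weakens responses in neuronal cell bodies, so normal wide-field signals would not establish normal neuronal drive.

We will proceed as follows.

1. In a few mice of each genotype, we will image the same arterioles awake, under chlorprothixene and under 1% isoflurane, on separate days. Any planned use of the sedative before isoflurane will be tested too, because its consequences for dilation are unknown.
2. We will record resting diameter and express the peak increase as a percentage of it.
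3. Awake imaging will be the first choice, since the hypothesis concerns normal coupling. Running will be recorded and handled identically in both groups.
4. If awake imaging is unworkable, chlorprothixene will stay only if it preserves dilation. If it alone blunts the response, we will use about 1% isoflurane, avoiding levels above roughly 1.5%, which tend to blunt it too. A failing combination will first be retried without the sedative. If both drugs fail, we will pilot another regimen.
5. Genotypes will be compared blind, using one mean per mouse and a confidence interval for the difference.

Will these measures guarantee a fair test? They will not. Example recordings leave the typical suppression unquantified, different laboratories obtain different outcomes, and knockouts may react to either drug in their own way. Isoflurane also enlarges and delays dilation and changes neuronal responses, so a result under it would apply only to that state.

We will fix the regimen after the pilot and interpret a null result only if controls dilate clearly under it.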